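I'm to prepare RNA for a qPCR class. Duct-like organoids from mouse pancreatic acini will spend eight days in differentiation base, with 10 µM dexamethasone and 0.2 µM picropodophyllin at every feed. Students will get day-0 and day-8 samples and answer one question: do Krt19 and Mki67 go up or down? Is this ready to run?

These are markers of leaving a state, and I'm wary of those, because departure is easily mistaken for arrival. In these organoids both drugs help during days 0–4 and hinder maturation afterwards. Continuous dosing can therefore look successful while blunting the late rise in Amylase and Cpa1.

For that to mislead anyone, though, the markers must be standing in for maturity. Here their direction is the whole question, and both fall whether the drugs stop on day 4 or stay. Enzyme expression may well be blunted, but no student's answer depends on it.

It's ready. I'll include both drugs on days 0, 2, 4 and 6, and extract on day 8.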